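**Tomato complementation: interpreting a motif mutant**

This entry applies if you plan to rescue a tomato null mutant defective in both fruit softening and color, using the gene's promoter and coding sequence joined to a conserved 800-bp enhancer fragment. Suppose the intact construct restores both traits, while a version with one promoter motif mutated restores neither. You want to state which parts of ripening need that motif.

**Usual first response.** Most people screen more lines, recheck rescue by the intact construct, and declare the motif essential. Every extra line, however, carries the same trimmed enhancer.

**Possible cause.** A short enhancer can rescue while leaving a process dependent on a motif that is dispensable with longer flanks. At *Lotus NIN*, nodules survive mutation of the PACE motif with a 5-kb enhancer fragment but evidently not with 1 kb, though that absence is illustrated rather than fully counted. It remains to be seen whether tomato genes do likewise.

**Check.**

1. Clone the same enhancer core with several kilobases of native flank.
2. Prepare short and long constructs, each with the motif intact or mutated.
3. Transform the null mutant with all four in one batch, and confirm that both intact versions rescue.
4. Measure firmness and color separately, since they may give different answers.

**Decision.** If the lengths agree, keep the short fragment and verify any requirement at the native locus. If only the short mutated construct fails for a trait, switch to the long fragment and withhold the word "essential" for that trait.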